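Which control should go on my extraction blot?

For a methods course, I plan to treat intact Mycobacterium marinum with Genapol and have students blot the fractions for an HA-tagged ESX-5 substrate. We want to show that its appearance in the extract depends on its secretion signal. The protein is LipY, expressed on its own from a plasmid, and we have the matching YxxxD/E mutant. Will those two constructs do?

Yes, they will. Motif mutants become misleading when they lose release but stay Genapol-extractable, as happens in M. marinum with an ESX-5 substrate encoded behind its own esx pair. Deleting that pair is the default control for such substrates. Your protein is LipY, which has no such pair and whose motif mutant does not show that persistence. The ordinary comparison therefore answers your question. Extract the two cultures side by side, blot the fractions as planned, and use the LipY motif mutant as your negative control.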